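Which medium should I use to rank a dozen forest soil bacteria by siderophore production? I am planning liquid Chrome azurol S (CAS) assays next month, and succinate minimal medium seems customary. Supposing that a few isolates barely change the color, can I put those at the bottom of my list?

CAS readings reflect what each strain makes on a particular substrate, and switching substrates can change that fivefold. Your apparent failures could be strong producers on glucose, while others need succinate.

Grow all twelve separately on 30 mM succinate and 20 mM glucose, plus another substrate if practical, without added iron. Keep phosphate around 70 mM, since reducing it can cost yield, as in one rhodococcus. To control interference, dilute supernatants and medium blanks fivefold in water, then correct titers for dilution. Order your list by each isolate's best titer.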